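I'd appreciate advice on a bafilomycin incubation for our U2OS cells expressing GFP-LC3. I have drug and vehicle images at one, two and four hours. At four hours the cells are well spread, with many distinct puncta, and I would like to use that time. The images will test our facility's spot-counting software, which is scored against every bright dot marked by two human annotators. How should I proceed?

Picking the time with abundant puncta in healthy cells is the standard choice, and it can mislead when the increase is interpreted as autophagic flux. Some drug-induced dots may have other origins, which is why flux assays limit exposure using an autophagy-null line. Your software is being judged on finding visible dots, whatever they are. An aggregate is as valid a target as an autophagosome, so go ahead with four hours in your existing cells.

Prepare treated and vehicle dishes on several days to cover crowded and sparse fields. Keep imaging settings fixed, avoid saturated pixels and choose fields without looking at the software's output.

Have the annotators mark dots independently and then resolve disagreements. Tune the software on some dishes and reserve others for testing. Decide beforehand how close a detection must be to a mark, and allow each mark only one match.

Report precision as matches divided by detections, and recall as matches divided by human marks. Give both separately for treated and vehicle images, since crowding can cause neighboring dots to merge.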